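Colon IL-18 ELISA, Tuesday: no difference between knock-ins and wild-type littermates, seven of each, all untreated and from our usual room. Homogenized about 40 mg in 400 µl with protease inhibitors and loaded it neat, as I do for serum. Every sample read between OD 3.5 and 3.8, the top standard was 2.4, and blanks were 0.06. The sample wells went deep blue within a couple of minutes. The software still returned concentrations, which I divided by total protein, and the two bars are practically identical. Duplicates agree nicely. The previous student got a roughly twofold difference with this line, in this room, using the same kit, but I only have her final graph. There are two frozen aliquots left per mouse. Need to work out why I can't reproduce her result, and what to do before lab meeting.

My samples saturated the assay, so I haven't tested her result yet. ODs of 3.5 to 3.8 are far above the top standard of 2.4, where a twofold difference would vanish and duplicates would agree regardless. The concentrations are extrapolations, so I'll discard them. Colon holds too much IL-18 to load neat like serum.

I'll thaw one aliquot from two mice per genotype on ice, spin them clear, and run 1:10, 1:30, 1:100, 1:300 and 1:1,000 in kit diluent, going further if needed. I want a mid-curve dilution whose neighbors give the same corrected concentration within about 20%. Then I'll run all fourteen in duplicate on one plate with fresh standards and normal development, using untouched aliquots so freeze-thaws match, and correct for dilution and protein. Meanwhile, I'll ask for her notebook or plate files to check her dilution, colon segment, and whether she used homogenate or explant supernatant.

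If the groups still match in range, stored pro-IL-18 could be hiding a difference in processing. I'd then blot the leftovers for the 24 kDa precursor and 18 kDa mature form, and measure release from fresh explants.

For lab meeting, I'll replace the bars with raw ODs against the standard curve and say that the run was over range, with a diluted repeat to follow.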